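A tethering assay is meant to show whether a protein can join membranes together. With vesicles formulated for the undemanding yeast complex HOPS, its relative CORVET appears unable to. It needs roughly five to ten times more of the lipid PI3P.

An activity stain is meant to reveal hydrogenase complexes in a gel. Under a few percent hydrogen, some appear while others stay hidden, probably because they require more. In each assay, settings sufficient for one subject leave another capable subject at background.

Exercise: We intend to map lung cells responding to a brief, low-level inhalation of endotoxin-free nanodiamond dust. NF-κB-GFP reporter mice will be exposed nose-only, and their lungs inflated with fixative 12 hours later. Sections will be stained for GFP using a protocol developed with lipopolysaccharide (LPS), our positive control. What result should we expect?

Solution: A protocol is being transferred from a potent stimulus to a presumably gentle one, so a real effect may land below its working range. LPS resembles HOPS or the readily stained hydrogenases, and dust-responsive cells resemble the missed complexes. Expect bright controls and quite possibly blank dust sections, which could falsely suggest that nothing responds.

Instilled carbon nanoparticles can give exactly this picture in inflamed lungs, probably because staining is too insensitive. For inhaled nanodiamond it needs checking. The biochemists can supply more lipid or gas, but we must preserve our exposure, so qPCR should decide. Find the peak in whole lung, then purify type II cells and macrophages from at least four independent preparations each of dust, clean-air and LPS mice. Measure Cxcl1, Cxcl5, Tnf and Nfkbia, and map responders by reproducible induction of several targets, whether or not they stain.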